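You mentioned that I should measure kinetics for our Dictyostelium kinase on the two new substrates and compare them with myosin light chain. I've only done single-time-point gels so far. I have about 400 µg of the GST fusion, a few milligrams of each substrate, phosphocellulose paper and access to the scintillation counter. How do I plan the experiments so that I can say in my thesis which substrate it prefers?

Aim to measure kcat/Km for all three substrates side by side, since that ratio is the measure of preference.

- Find the linear range first. Try 5, 20 and 80 nM kinase, sampling over 2 to 30 minutes at a fixed temperature, such as 25 °C. Keep consumption of both substrate and ATP below 10%.
- Check the tag, since a GST fusion can sometimes phosphorylate extra substrates while behaving normally on its established one. Cleave a portion, remove the GST and protease, and compare it with equimolar mock-treated fusion on all three. If either new substrate's rate changes relative to myosin light chain, use cleaved enzyme for the kinetics. If you can't cleave or swap the tag, report the preference as the fusion's.
- Fix ATP at five to ten times its Km, measured in a quick titration. Around 200 to 500 cpm/pmol usually works.
- Run eight substrate concentrations spanning 0.2 to 5 times Km, starting with a pilot from 1 to 100 µM. Do duplicates on three separate days.
- Spot 20 µl of each 25 µl reaction, wash four times in 75 mM phosphoric acid, and count. Include no-enzyme and no-substrate blanks, plus an unwashed spot to convert counts to picomoles.
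- Fit the Michaelis-Menten equation by nonlinear regression, and report apparent kcat, Km and kcat/Km with confidence intervals.

You have ample kinase, so freeze single-use aliquots and use one batch throughout, which makes its inactive fraction cancel out of the comparison. Before committing, check each substrate's paper counts against an excised gel band, because acidic proteins, including myosin light chain, may bind poorly. If so, use TCA precipitation on filters for all three.

If a substrate won't saturate, the initial slope divided by enzyme concentration still gives kcat/Km.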